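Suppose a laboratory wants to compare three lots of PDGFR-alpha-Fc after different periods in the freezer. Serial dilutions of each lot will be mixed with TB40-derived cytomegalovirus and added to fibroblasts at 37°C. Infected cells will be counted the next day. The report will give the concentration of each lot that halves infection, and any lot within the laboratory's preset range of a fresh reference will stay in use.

**1. When does work with this decoy call for particle counts at two temperatures?**

They are needed before its block is called purely post-attachment. The decoy lowers the number of particles that fibroblasts retain at 37°C, and a binding assay on ice may miss that effect. Matched warm and cold counts, with penetration scored separately, help to assign the block to the right steps.

**2. Does the comparison of lots need those counts?**

It does not, because the report concerns potency alone. An infectivity assay already includes every loss along the way, whether a particle fails to attach, falls off or fails to penetrate. Dividing the loss among those steps would not change the concentration that halves infection.

**3. How should the laboratory proceed?**

It should test all lots and the reference together, with one virus stock and a dose that does not saturate the cells. It should express infection as a percentage of the untreated control, fit each dose-response curve and read off the half-inhibitory concentration. Lots inside the preset range are kept, and the others are replaced.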